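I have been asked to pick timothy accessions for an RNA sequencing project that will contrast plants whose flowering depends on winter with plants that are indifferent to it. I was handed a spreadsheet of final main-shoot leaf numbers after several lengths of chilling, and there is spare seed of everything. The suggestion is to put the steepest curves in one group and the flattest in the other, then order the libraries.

These counts arise as a shoot makes leaves until it flowers or growth stops. A timothy shoot can finish with few leaves without flowering, perhaps because it stalls or side tillers take over. Cold can also bring heading weeks earlier with little change in the count. My "indifferent" group could therefore contain accessions that require cold, which would spoil the contrast.

I will mark the flat curves as undetermined and hold the order. I need plants chilled at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, all entering 15–20 °C together. Days will be 16 h, since 20 h can let northern types flower unchilled.

For about 100 days I will log heading dates and plants that never head. I will score main and side tillers separately as vegetative, elongating or generative, dissecting uncertain tips.

Accessions that head only after cold go in one group, and those heading equally quickly and completely without it go in the other. Those merely helped by cold are facultative and stay separate. Every label will specify 16 h.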